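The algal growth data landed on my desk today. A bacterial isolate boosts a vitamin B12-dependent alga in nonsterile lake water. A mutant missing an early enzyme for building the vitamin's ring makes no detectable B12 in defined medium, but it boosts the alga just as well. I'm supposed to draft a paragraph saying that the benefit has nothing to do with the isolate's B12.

I can't write that yet. Many bacteria salvage cobinamide, which lake microbes could supply, and this mutant keeps the enzymes that finish the vitamin. I need an in-frame deletion of the downstream cobalamin synthase, compared with the parent and early mutant in lake water. I'll also grow all three with and without cobinamide, measuring B12 itself and algal growth, with a cobinamide-only control. If only the late block weakens the benefit, and feeding rescues only the early mutant's defect, salvage is likely. For now, the early gene is dispensable and B12's role is unresolved.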